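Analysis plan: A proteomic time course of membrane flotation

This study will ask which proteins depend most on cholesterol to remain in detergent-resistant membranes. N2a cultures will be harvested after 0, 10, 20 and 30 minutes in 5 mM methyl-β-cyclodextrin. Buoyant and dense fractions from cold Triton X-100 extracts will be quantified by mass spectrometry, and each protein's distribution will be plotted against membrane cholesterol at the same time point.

Every time point will be analyzed, including those without cholesterol loss. In this line, proteins can shift and phosphatidylcholine and sphingolipid shares can shrink while bulk cholesterol reads flat. Cholesterol add-back still reverses the shift, so rescue cannot establish its cause.

Because laboratories' results conflict, we will check our cultures, measuring flotation and all three lipids per milligram of protein with matched vehicle, add-back and recovery controls. Cholesterol loss will count as a supported cause where only cholesterol falls and only add-back restores both it and flotation. Remaining shifts will be classified as cyclodextrin-sensitive.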